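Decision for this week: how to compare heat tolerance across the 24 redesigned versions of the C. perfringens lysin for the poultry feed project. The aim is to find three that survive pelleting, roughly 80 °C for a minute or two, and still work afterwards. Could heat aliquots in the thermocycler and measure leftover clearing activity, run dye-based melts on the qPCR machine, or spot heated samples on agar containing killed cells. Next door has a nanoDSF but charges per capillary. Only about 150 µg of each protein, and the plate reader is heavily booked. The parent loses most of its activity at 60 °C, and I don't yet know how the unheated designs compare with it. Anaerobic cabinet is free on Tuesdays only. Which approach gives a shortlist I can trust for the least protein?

I'll heat aliquots in the thermocycler, screen them as dilution series on killed-cell agar, and confirm the best six in one plate reader session. That measures what I need, which is activity left after heating and cooling. Dye melts and nanoDSF could make me discard a design that unfolds early but refolds well.

First I'll check that the parent clears the agar, and spot all 24 designs unheated to find their working ranges. One Tuesday's culture, washed, autoclaved and frozen in portions, should supply the whole screen. The agar needs to be thin and visibly cloudy.

Everything goes to 0.2 mg/mL in the same buffer, avoiding Tris because its pH falls on heating. Duplicate 15 µL aliquots will stay on ice or get two minutes at 60, 70 or 80 °C in a preheated block with the lid hot, costing 24 µg per design. After cooling, a fixed 30 minutes at room temperature and a spin, I'll spot 5 µL of threefold dilutions, with parent and buffer on every plate. I'll photograph them after a few hours at 37 °C and again next morning. The last dilution that clears is the score, since neat spots can hide a large loss.

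I'll rank by activity remaining per microgram of starting protein, with percentage retained alongside, so a stable but feeble enzyme doesn't win. If nothing survives 80 °C, the 70 °C results decide. If many do, I'll try 90 °C. If the agar is too insensitive, I'll switch to timed OD readings on a bench spectrophotometer. Melts are only worth the protein to guide another redesign.

The top six get fresh heat treatments, turbidity rates in triplicate and a live-cell kill assay the following Tuesday, leaving roughly half of each stock. A weakened sample can lag before it clears, so I'll take rates from the steepest part of each curve and follow any flat wells off the reader for a few hours. Steam and feed can change the ranking, so I'll keep the runners-up until the best three have been tested in moist, heated mash.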